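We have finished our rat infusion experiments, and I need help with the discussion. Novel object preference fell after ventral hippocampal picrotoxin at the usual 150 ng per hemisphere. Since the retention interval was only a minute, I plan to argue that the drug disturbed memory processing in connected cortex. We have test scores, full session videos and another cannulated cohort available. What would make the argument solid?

Two simpler explanations come first: the rats may have had seizure activity, or they may have studied the objects less. Despite its subconvulsive reputation, that dose can leave most rats with wet dog shakes, without any shock or water restriction. Reports conflict, so let your own footage decide.

Have someone blind to treatment score every animal for shakes, facial twitches, wild running, clonic movements and falls, along with sampling time and line crossings. Remove rats that convulsed or explored for less than five seconds in either phase. Then plot (novel − familiar)/(novel + familiar) against the remaining signs and sampling time. Reaching thirty seconds of sampling does not cancel a difference between treatments.

Use the spare cohort to find a dose without signs, which may lie below 100 ng. Include counterbalanced muscimol too. Your interval does not establish a cortical explanation, because inactivating the dorsal hippocampus can impair recognition that quickly. If disinhibition still impairs performance while ventral inactivation spares it, connected regions become plausible, including the dorsal hippocampus itself.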